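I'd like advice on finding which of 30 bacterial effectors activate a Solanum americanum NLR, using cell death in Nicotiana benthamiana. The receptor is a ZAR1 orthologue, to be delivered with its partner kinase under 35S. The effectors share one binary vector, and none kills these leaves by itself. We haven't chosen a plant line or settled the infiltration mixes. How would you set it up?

Effector toxicity would be most people's first concern, but yours are harmless alone. Mine is that a receptor is crossing into another species, where unfamiliar downstream partners may respond to it even when it has detected nothing. With NRC-dependent sensors, this can set off N. benthamiana's helpers and make every spot look positive, which is why some need nrc2/3/4 plants and a quiet donor NRC.

That problem requires a receptor that signals through NRCs. ZAR1 doesn't: it assembles into its own calcium-permeable channel, so there is no helper pairing to replace.

Use ordinary wild-type plants. Infiltrate receptor, kinase and one effector per spot, starting at an OD600 of 0.2, and score at three days. Include the routine empty-vector spot in place of effector and a known death-inducing pair, and repeat any hits on fresh plants.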